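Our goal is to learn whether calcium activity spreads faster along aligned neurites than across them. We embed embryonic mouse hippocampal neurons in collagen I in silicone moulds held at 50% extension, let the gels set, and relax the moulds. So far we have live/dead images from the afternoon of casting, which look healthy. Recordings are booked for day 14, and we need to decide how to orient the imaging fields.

Start from what produces the signal. Directional spread requires living neurons with aligned neurites, and those neurites follow fibrils oriented by the mould's recoil.

Recoil shortens the gel along the stretch axis. Short fibrils in liquid can apparently rotate crosswise and guide later assembly. A finished network buckles instead and probably transmits stress to its cells. Your schedule can therefore kill most neurons within three days despite healthy early images, leaving little to record. The evidence for this is qualitative and the mechanism is unproven.

It follows that recoil must come after fibrils appear but before the gel sets, when even 50% strain preserves survival. Load cold, neutralized collagen with cells, hold for about five minutes at room temperature, release, and then incubate for 30 minutes at 37 °C. Use labelled collagen to select the earliest release that aligns well.

On day 3, compare live/dead staining and metabolic activity with unstretched gels. Once survival is confirmed, check that neurites run perpendicular to the stretch, and record along and across that direction.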